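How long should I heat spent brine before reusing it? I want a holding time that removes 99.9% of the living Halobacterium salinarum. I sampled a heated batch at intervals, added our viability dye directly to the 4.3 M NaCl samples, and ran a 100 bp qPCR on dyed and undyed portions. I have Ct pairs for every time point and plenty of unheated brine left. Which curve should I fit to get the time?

Repeat the measurements before fitting anything. Assuming your dye is propidium monoazide (PMA), brine weakens it, and the S-layer seems to restrict its entry. Dead cells will mimic a resistant tail, hiding your endpoint.

Two changes matter together: making spheroplasts and lengthening the target to about 580 bp. With both, dead-cell signal should fall by over ten cycles, to below 0.1%. Expect only around six if you skip EDTA, or three if you keep your primers.

Transfer pelleted cells into 2 M NaCl, 25 mM KCl and 15% sucrose, which preserves the live signal. Give them 5 mM EDTA for 10 minutes, checking that unheated rods turn round. Incubate portions with and without 50 µM PMA for 10 minutes in darkness, expose to 470 nm light for 40 minutes on ice, lyse and amplify.

Fit survival calculated as 2^−(ΔCt − unheated ΔCt), where ΔCt is dyed minus undyed Ct. Your endpoint lies near the assay's floor, so calibrate with live/killed mixtures. Confirm the holding time by plating before spheroplasting, which could damage heat-stressed survivors.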